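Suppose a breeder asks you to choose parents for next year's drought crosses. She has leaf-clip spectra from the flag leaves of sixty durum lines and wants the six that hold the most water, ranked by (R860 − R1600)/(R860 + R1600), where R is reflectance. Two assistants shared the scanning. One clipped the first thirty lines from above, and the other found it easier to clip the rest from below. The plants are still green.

Half of those lines were measured on the underside. That surface tends to return more near-infrared light and less at 1600 nm, probably through structure or composition, so it scores wetter. She could end up selecting an assistant's habit. Before ranking, rescan every line on one face. Alternatively, fit the PROSPECT leaf model to each spectrum and rank by equivalent water thickness, which appears insensitive to face. Evidence for that is limited, so scan some leaves both ways and check that their paired estimates agree. Then choose her six parents.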